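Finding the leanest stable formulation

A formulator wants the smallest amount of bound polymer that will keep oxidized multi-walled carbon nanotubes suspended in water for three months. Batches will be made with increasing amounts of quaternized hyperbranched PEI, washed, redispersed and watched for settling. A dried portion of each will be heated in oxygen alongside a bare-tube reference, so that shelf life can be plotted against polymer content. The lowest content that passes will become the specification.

The specification depends on the polymer axis of that plot, which should come from nitrogen elemental analysis. Determine the nitrogen mass percentage, N, of each washed, dried batch, of the original tubes and of the particular derivative applied, whose nitrogen content depends on its quaternization and counterions. Then:

Bound polymer, wt% = 100 × (N_batch − N_tubes)/(N_derivative − N_tubes)

Heating in oxygen gives a very different picture. Below 400 °C these coated tubes lose much more than the nitrogen-derived polymer content, even after allowance for the reference. A further sharp loss above about 500 °C does not show that the first step was polymer alone.

What supplies the excess? The likely source is nanotube carbon that burns with the coating, in which case a thermal specification would overstate the polymer needed. This is an inference, with no established mechanism, but the choice of method does not wait on one. A bare reference cannot show how tubes behave once coated.

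Use the thermal curves to confirm coating, and specify the lowest nitrogen-based estimate at which the dispersion survives storage.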